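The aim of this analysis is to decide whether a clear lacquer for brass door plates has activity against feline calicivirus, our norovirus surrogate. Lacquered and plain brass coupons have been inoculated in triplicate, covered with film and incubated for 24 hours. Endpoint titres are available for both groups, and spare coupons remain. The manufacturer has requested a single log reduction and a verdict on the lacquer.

A quick subtraction of lacquered from plain brass could wrongly condemn the lacquer, because copper alloys can inactivate viruses themselves. Even stainless-steel filter can reduce recoverable coronavirus OC43 by over four log in 24 wet hours. That size does not transfer between metals or viruses, so we will measure ours.

We will rerun the assay with three sterile plastic dishes handled exactly like the coupons, plus plain brass recovered immediately. From mean log₁₀ titres per cm² at baseline (U₀) and on incubated plastic (P), brass (U) and lacquer (C), we will report decay (U₀ − P), brass activity (P − U), finished-plate activity (P − C, flagged as non-standard) and standard reduction (U − C).

The standard figure will suffice if U is near P, comfortably detectable and meets the required recovery. Should U fall far below P, we will dry 75 µL inocula uncovered in a safety cabinet for about three hours and titrate again. We will credit the lacquer only if brass then matches plastic. Brass may stay active, in which case we will report the lacquer's own contribution as unresolved.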